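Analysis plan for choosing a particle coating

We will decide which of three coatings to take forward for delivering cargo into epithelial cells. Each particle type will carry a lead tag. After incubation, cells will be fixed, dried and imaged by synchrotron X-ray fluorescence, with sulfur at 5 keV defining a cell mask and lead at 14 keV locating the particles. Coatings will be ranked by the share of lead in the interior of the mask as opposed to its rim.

Acquisition order. Every lead map will precede its sulfur map. Apparent shrinkage during 5 keV mapping occurs in HeLa cells fixed with glutaraldehyde and dried with hexamethyldisilazane on sapphire. If our cells share that behaviour, taking the mask first could shift rim particles into its interior and reward a coating that merely sticks well. Marker alignment cannot correct a change of size. We adopt lead first as an inexpensive order that gives usable data, without claiming that it is known to outperform the alternative.

Setup check. Results are inconsistent across laboratories and the magnitude is undetermined, so we will test our own conditions. Using working settings, we will scan three spare cells twice at 5 keV, scan three at 14 keV for a matching time, and leave three neighbours unexposed. We will compare stage photographs from before and after, and the duplicate sulfur outlines.

Response to the check. Changes within measurement scatter will permit either order. Contraction mainly at 5 keV will lead us to shorten that scan and keep it last. Contraction in both exposed groups will prompt shorter scans at both energies and a retest. If unexposed cells contract as well, we will equilibrate samples on the stage and retest.

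Safeguards for each cell. A mask recorded last can still contract, making delivered particles look peripheral and penalising a good coating. As precautions of untested benefit, we will use the minimum dwell that resolves the edge and photograph each cell in place before and after mapping.

Ranking. For cells of unchanged size and shape, we will remove rigid offsets using a substrate marker and divide interior lead counts by total cell-associated lead counts. For cells that changed, near-edge lead will be reported as unassigned. We will advance the coating that leads whether that signal is counted as rim or interior, and otherwise carry the leading contenders forward together.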